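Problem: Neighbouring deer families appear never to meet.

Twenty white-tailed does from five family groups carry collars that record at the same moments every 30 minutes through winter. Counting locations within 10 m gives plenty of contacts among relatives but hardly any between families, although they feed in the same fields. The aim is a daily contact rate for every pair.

Such records arise because collars take snapshots, and short encounters fall between them. Predict each doe's position every minute with a continuous-time movement model, then count half-hours containing any contact.

Before accepting the result, subtract each pair's raw daily rate from its predicted rate. Relatives may come out negative, probably because separate fits nudge their paths apart for entire half-hours. This can cost more contacts than you recover between families. Check predicted spacing at the recorded encounters, keep the new links as estimates, and show both rates for relatives that declined.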